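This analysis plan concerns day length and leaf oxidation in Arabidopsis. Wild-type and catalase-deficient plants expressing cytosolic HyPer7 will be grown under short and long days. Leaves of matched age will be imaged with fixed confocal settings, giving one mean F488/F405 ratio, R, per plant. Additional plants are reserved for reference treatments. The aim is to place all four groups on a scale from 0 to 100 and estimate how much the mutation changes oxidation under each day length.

The lower reference will be validated before any scaling. Assigning each group its own DTT ratio is unsafe because DTT can oxidise HyPer7 where redox balance is altered, probably by stimulating peroxide production. A raised minimum understates oxidation and could hide or invert the mutant's phenotype. Evidence for this reversal is limited to transient expression in Nicotiana benthamiana at one dose, so we will test for it directly.

1. In all four groups, leaves will be read three minutes after infiltration with 10 mM DTT or mock solution. DTT will be rejected wherever it does not lower the ratio. Neither a stable signal nor a normal resting ratio will count as validation.

2. Cytosolic ascorbate peroxidase (APX) will be co-expressed in each group and compared with a control lacking the enzyme. Rmin will come from whichever single treatment reproducibly lowers the ratio most. DTT remains acceptable where it matches APX.

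3. APX-expressing leaves will receive no DTT, because the combination can raise the ratio.

4. Rmax will be measured with 10 mM peroxide in leaves without added APX, which suppresses the response. A 0.1–10 mM series will establish saturation in each group. Readings will be taken at about three minutes, before oxidation fades.

5. If the mutant has no valid minimum and the maxima are similar, wild-type endpoints from the same sensor, leaf stage and settings will be applied to both genotypes, and the scale will be labelled wild-type-referenced. If it has no valid minimum and the maxima differ, ratios will be reported relative to wild-type mock.

6. The outcome will be 100 × (R − Rmin)/(Rmax − Rmin). This operational index gives neither peroxide concentration nor a true oxidised fraction, which would require complete endpoints and a 405 nm brightness correction.

Group resting means must lie between their endpoints. Any genotype difference absent from the raw ratios will prompt a review of the references.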